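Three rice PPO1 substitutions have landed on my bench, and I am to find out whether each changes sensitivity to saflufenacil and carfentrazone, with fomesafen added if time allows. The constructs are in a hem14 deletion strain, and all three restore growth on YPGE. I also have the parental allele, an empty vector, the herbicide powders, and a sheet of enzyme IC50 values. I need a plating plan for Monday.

Most people would pour one medium and add each herbicide at a few times its IC50. That would probably leave the parental strain growing and conceal any differences. I may need 200–600 times the IC50, and my two main compounds respond oppositely to pH.

For saflufenacil, uptake probably tracks the neutral fraction, 1/(1 + 10^(pH − pKa)). Its pKa of 4.4 gives about 96% at pH 3 and 2.5% at pH 6. Carfentrazone works better at pH 6, so calculation alone won't settle my conditions.

1. I'll prepare YPGE at pH 3 and separately at pH 6. The acid goes in after autoclaving and cooling, since hot acid breaks down agar.
2. I'll dissolve each herbicide at 100 mM in DMSO and note whether the carfentrazone is the ester or the acid.
3. My starting plates will get 5 mL of saflufenacil stock per liter at pH 3, giving 500 µM, or 1 mL of carfentrazone stock per liter at pH 6, giving 100 µM. I'll inspect them for precipitation.
4. Every condition gets a herbicide-free partner with the same pH and DMSO, which means 0.5% and 0.1% for those two. All complemented strains must grow there, and the empty vector must fail.
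5. I'll test the parent first, in twofold steps above and below those doses at both pH values. For each herbicide, I'll keep a combination that leaves almost no growth. Everything else depends on this step.
6. Then I'll plate the variants beside the parent in four biological replicates, scoring each against its partner plate.

Fomesafen might leave the parent untouched at either pH despite its potency against the enzyme. Variant growth would then tell me nothing, and I'd move to enzyme or plant tests.

The starting values have only narrow, qualitative support, so I'll recalibrate if the host, promoter, enzyme, or inoculum changes. I won't convert plate doses into potency rankings or field resistance estimates.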